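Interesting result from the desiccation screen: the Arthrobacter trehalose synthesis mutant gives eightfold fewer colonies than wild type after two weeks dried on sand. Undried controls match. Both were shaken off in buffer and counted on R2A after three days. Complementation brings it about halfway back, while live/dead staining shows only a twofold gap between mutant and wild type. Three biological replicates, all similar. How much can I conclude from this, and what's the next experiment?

You can conclude that the mutant has a reproducible defect in forming colonies within three days after drying, at least partly due to the disrupted gene. You can't yet call it eightfold more death. Staining measures membrane integrity, so the discrepancy could reflect injured cells that grow late, or cells that look intact but will never divide. Poorer release from dried sand could also contribute.

I'd next repeat the assay with longer incubation, counting the same plates at days 3, 5, 7 and 10. Compare strains once each one's count has stopped rising, and report time to plateau separately, since a shared early endpoint would make a slower recovering strain look less viable. If you still have the original plates, put them back now, bagged against drying. Include wild type and mutant carrying empty vector, if you complemented on a plasmid, alongside the complemented strain. Sample before drying, just after drying, and at one and two weeks, which separates damage during drying from loss in storage. Keep all strains in one chamber at fixed humidity, such as about 33% over saturated magnesium chloride.

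Plate each sample on R2A with and without catalase spread on the surface, since peroxide can stop injured cells growing even with the pyruvate already in R2A. If late colonies or catalase shrink the gap towards twofold, much of the phenotype is recoverable injury. If it stays near eightfold after counts plateau, and release is equal, you have a real loss of culturability that the stain underestimates. Count total cells microscopically in the same washes, too. Similar totals per gram argue against unequal release, whereas fewer mutant cells would call for a second extraction with gentle bath sonication. Include a killed control to check the stain.

Partial complementation is common and often reflects expression level or plasmid loss. Patch recovered colonies onto selective agar to check retention, and move to a single chromosomal copy under the native promoter if needed. Measuring trehalose in all three strains before drying would help most with the mechanism, because Arthrobacter can have more than one synthesis route. Intermediate trehalose in the complemented strain would fit its intermediate rescue nicely.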